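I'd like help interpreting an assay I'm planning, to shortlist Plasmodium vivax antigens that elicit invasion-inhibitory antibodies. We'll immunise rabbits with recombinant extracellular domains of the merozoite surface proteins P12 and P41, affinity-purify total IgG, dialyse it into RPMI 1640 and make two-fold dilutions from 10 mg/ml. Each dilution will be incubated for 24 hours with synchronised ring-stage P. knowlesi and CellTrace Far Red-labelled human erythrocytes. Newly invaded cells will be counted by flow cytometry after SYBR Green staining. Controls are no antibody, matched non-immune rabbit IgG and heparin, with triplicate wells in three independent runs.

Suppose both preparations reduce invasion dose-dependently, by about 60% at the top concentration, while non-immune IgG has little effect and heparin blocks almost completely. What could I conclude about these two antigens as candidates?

You could conclude that both antigens elicit invasion-inhibitory antibodies, and both would belong on your shortlist.

The dose dependence and the inactive non-immune IgG point to an effect of the immune antibodies rather than of a high protein concentration. Dialysis removes small inhibitory contaminants, and heparin confirms that your labelled-cell count reports invasion. A 60% reduction reproduced across three runs would be well beyond ordinary assay scatter.

You are testing antibodies to vivax proteins on P. knowlesi, so could the species difference mislead you? Sequence divergence removes epitopes, which would tend to weaken inhibition. That would make a negative result hard to interpret, but it is an unlikely explanation for a positive one. Inhibition despite the difference suggests that the antibodies recognise accessible epitopes shared by the two species, which is encouraging in a candidate.

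The need for 10 mg/ml is not a reason to dismiss them either. Only a small fraction of total IgG is antigen-specific, so half-maximal inhibition at several mg/ml is respectable for a first screen. With similar curves, you would have no reason to prefer one antigen, and because P12 and P41 form a complex, the two preparations may be acting on the same surface target.

Take both forward to the usual next stage, which is testing against P. vivax isolates or P. knowlesi lines expressing the vivax proteins.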